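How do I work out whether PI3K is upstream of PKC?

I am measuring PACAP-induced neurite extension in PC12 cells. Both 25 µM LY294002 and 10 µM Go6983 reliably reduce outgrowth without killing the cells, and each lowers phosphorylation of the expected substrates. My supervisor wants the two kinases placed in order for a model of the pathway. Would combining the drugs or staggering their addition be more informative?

First establish that either kinase belongs in the model. Both drugs reportedly affect L-type calcium channels, which PC12 cells express, so combining or staggering them could mean hitting one target twice. Your blots show that the kinases were inhibited, but neither they nor healthy, reproducible cultures show why outgrowth stopped.

Run this experiment first.

1. Look up both drugs' off-targets at your doses and mark any overlap.
2. Add an unrelated inhibitor for each kinase, which is the most valuable step. Use wortmannin at up to 1 µM and an appropriate PKC pseudosubstrate. Another bisindolylmaleimide would be too similar to Go6983. If wells are limited, tackle one kinase properly.
3. Try nifedipine and diltiazem individually to see whether two classes of channel blocker mimic your hits.
4. Run dose series with and without PACAP. Be suspicious if neurites persist at doses that already suppress the kinase.
5. Give activators without PACAP. Use PMA for PKC, and forskolin or 8-bromo-cAMP for the canonical cAMP route. They reveal sufficiency rather than necessity, and PMA does not activate atypical PKCs.
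6. Show that any drug that spares outgrowth stayed effective. Neurite assays are long and wortmannin decays in medium, so replenish it and follow phospho-Akt to the end.
7. Measure a PACAP-induced gene separately from neurite length. Preserved induction suggests intact receptor signalling and separate branches.

Keep a kinase when independent perturbations agree, and attempt ordering only if both pass. If outgrowth continues despite confirmed suppression by the second inhibitor, the original effect was probably off-target. Anything tested with only one compound should be reported as drug sensitivity, with no target assigned.

Your drugs may prove to act through their intended kinases, so do not insert a channel automatically. High doses of channel blockers are also unselective. That arrow needs channel knockdown and evidence that your kinase inhibitors reduce calcium entry.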